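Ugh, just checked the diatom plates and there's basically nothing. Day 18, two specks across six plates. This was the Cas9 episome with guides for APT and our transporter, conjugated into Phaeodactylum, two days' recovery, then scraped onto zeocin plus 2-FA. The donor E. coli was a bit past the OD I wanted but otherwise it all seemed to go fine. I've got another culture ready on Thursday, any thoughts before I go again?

I'd leave out the 2-FA on Thursday and select on zeocin alone first. After two days, most exconjugants won't have edited both APT alleles and lost their existing enzyme, so the 2-FA probably killed them before they could become resistant.

Use 50 to 100 µg/ml zeocin on half-strength seawater plates and expect colonies in 10 to 14 days. Grow those for another week or two under zeocin, then spread them on 10 µM 2-FA with 5 µg/ml adenine, which helps new knockouts survive without spoiling selection. The gain after conjugation is uncertain, so compare a plate without it. Keep that dose off the zeocin plates, since it harms cells that still have APT. Genotype the transporter in the survivors and subclone, since early colonies are often mixed.

Poor conjugation is the next suspect, though a slightly overgrown donor rarely wipes it out. Aim for an OD600 of 0.8 to 1.0, keep selection on for both the episome and the conjugation plasmid while growing it, and resuspend gently. Run a known good episome alongside if you have one. If that gives colonies on zeocin and yours doesn't, check your construct by digest or sequencing. If both fail, look at the donor, mating conditions and plates. Plenty of zeocin colonies but none surviving 2-FA later points to Cas9 or the APT guide, and you can still screen those directly for transporter edits.

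Keep the current plates another two weeks, and patch both specks onto zeocin alone once they're big enough. They could still be what you want.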